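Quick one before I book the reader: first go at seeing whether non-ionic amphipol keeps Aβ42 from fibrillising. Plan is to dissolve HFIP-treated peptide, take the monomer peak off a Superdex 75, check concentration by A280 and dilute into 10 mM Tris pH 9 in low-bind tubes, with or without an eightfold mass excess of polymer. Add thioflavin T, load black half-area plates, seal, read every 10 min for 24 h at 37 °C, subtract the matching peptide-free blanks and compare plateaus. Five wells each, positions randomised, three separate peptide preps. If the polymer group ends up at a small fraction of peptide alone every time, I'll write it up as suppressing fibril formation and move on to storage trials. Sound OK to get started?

A low plateau could mean fewer fibrils or less light from the same fibrils, and your polymer could plausibly cause either. Amphipols form particles with hydrophobic interiors and wrap exposed hydrophobic surfaces. At an eightfold mass excess, yours could take up thioflavin T or coat the fibril grooves where the dye binds. Being non-ionic removes charge attraction to the cationic dye, but leaves both routes open. Peptide-free blanks correct for fluorescence from polymer and dye together, yet cannot reveal lost fibril signal because they contain no fibrils. That artefact would repeat faithfully across all three preps.

The buffer adds a related concern. Thioflavin T is gradually hydroxylated to a non-fluorescent form in alkali, so a day near pH 9 at 37 °C may erode the signal. Warming lowers the pH of Tris by roughly 0.3 units, which helps, and a clear rise with peptide alone would show that enough dye survives. High pH and low salt also slow Aβ42 assembly, but a flat control would be obvious and would not give you a false success.

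The other handling steps worry me less. Size exclusion should remove residual HFIP and most seeds, and both groups share that stock. The polymer may coat the plate or the air interface and reduce nucleation there, but this would still be real suppression under your conditions. It might also hold peptide as soluble oligomers, which matters for storage without contradicting a claim about fibrils.

I would start, with two additions. First, add polymer or matching buffer to preformed fibrils with dye, and follow the fluorescence; a prompt drop would point to interference. Second, examine endpoint samples from both groups by negative-stain electron microscopy, since fibrils grown with polymer might bind dye poorly even if preformed ones do not. I cannot say that masking will occur, but I am confident that fluorescence alone cannot exclude it, so claim suppression only if fibrils are also scarce on the grids.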